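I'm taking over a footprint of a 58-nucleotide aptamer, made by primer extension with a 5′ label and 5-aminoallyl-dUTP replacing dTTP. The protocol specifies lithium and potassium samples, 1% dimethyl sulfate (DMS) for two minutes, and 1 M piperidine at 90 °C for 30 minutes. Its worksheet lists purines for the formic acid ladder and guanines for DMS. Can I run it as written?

What gives me pause is an altered building block going through severe conditions while being presumed inert. Reagents act on whatever is susceptible, and unforeseen products get filed under expected names. Heating amino esters with base to join them can also scramble their stereocentres, probably by deprotonation, and mass alone won't reveal it.

My presumed bystander is aminoallyl-dU. Cuts there would make my numbering drift toward the 3′ end, and could pass for unprotected guanines beside a folded tract.

That residue does produce bands in both reactions, where thymine would be silent. The evidence is modest and nobody has established why. I can keep the chemistry, but the worksheet must say A, G and aminoallyl-dU for the ladder, and G and aminoallyl-dU for DMS. I'll add untreated and piperidine-only lanes, remembering that clean controls won't exclude these bands in treated samples. I'll mark every modified position beforehand and leave those bands out of the protection scores.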